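Dear colleague,

Hydrogel microneedles are meant to carry drug from a liquid reservoir through skin. Held only by a loose weight, they can lift out, and a perfectly deliverable drug looks useless. Clamping them beforehand largely prevents this.

Similarly, a fluorescent gelatin film is meant to reveal digestion by cancer cells, but some cells tear it away, probably by tugging, and the gaps are misread as digestion. In both, failed attachment masquerades as a result. Now to your plan.

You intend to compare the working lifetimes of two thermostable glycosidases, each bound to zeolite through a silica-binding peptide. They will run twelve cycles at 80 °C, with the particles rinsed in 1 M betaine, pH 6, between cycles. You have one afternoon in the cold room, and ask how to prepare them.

Your measurement assumes that a bound coating survives every exchange of liquid, and anything shed will look like decay. The enzymes are your needles or gelatin, and betaine is what dislodges them. You could end up ranking their grip and calling it lifetime.

Fasten them first with glutaraldehyde, and don't be timid. A brief, cold treatment can need about 10%, and even 3% leaves roughly a fifth less bound activity after elution. Give each 5 mg pellet 100 µL of 10% for 1.5 hours at 4 °C, and wash three times. Buffer washes won't prove that it worked, so assay the eluates from three five-minute betaine rounds, with uncrosslinked particles as your control.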